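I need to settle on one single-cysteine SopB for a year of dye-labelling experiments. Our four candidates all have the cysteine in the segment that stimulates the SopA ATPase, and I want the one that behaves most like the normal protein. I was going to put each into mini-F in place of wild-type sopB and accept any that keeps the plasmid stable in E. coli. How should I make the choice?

Add a test with each sopAB operon on a separate plasmid. SopB that stimulates SopA poorly keeps mini-F almost stable from its own locus, so your screen would pass it. Supplied separately at about tenfold native levels, it increases loss several hundredfold.

Use lac-driven pSC101 clones in a host lacking LacI, and follow a sopC-bearing mini-F without sopAB or working ccdB in minimal glycerol medium, in triplicate. Keep your original assay for natural plasmid stability, and label the candidate closest to wild type in the two-plasmid test.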